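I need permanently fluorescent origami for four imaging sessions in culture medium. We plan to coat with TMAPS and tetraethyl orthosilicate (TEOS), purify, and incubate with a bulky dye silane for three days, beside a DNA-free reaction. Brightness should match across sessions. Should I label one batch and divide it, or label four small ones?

Dye shedding is the familiar concern, but heavy loss goes with shorter reactions, and our three days should keep it slight.

There are two silanes in this coating, and when such precursors compete, the quicker can dominate the product. TEOS can leave an origami coat resistant to glutathione despite a fivefold excess of the cleavable silane BTDS, probably by condensing first. Degradable coats therefore use BTDS alone, at a higher dose and for longer. Labs report mixed outcomes, so a blend needs checking.

Competition requires both precursors to be in solution together, however. Our purification removes free TEOS before the dye arrives, and this sequence is the established route to the permanent shell I want.

The choice therefore comes down to consistency, which favours one batch. I'll coat with a 15-fold excess of TEOS per nucleobase for six hours, purify, label for three days, and divide it into four.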